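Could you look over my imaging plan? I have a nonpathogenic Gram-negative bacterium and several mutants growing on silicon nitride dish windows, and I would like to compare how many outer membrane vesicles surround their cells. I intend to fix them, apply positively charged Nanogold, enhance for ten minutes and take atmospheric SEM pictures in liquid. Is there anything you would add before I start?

Add a membrane counterstain after enhancement, because gold alone outlines bacteria but leaves vesicles easy to miss, potentially masking differences between your mutants. In a fume hood, with intervening water washes, use 2% osmium tetroxide with 1.5% potassium ferricyanide in cacodylate–calcium buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), and 2% aqueous osmium tetroxide (30 minutes). Finish with 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes). How many vesicles still escape detection is unknown, so make sure purified ones show up before believing a low count.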